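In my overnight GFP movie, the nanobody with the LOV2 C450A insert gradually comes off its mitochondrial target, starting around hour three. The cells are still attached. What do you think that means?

My best bet is that your GFP excitation is slowly switching the LOV domain. C450A can't form the normal adduct, but its flavin still absorbs at 470 to 490 nm, and hours of continuous blue light can switch it, probably through photoreduction to a semiquinone. Whether brief imaging pulses add up to the same effect is uncertain, so test it under your schedule.

The quickest check is to look at an unimaged area of the same dish at the end of a run, well away from the movie field. If the nanobody is still mitochondrial there, the imaging is responsible. Then leave the imaged field dark for an hour or two and take one more frame.

- If binding returns, reversible switching is likeliest, and longer frame intervals should help. Repeating the recovery with cycloheximide excludes newly made protein.
- If it stays off only in imaged cells, suspect photodamage, since LOV domains lacking this cysteine can generate singlet oxygen. Reduce the total dose and check mitochondrial shape and TMRM signal, because attached cells can still be stressed.
- If unimaged cells lose localization too, look for rising nanobody expression saturating the target, or loss of the target itself. Use less DNA or a stable line for the former, and stain for the target to check the latter. Measure the medium's temperature too, since a few degrees above 37 °C can switch some LOV2 insertions without light.

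Your existing movie can also help. True release lowers mitochondrial intensity while raising the cytosolic signal, whereas bleaching dims both and overexpression raises the total.

For the next run, I'd cut the blue dose about tenfold, for example with frames every 15 to 20 minutes, a single plane and lower power. Include the nanobody without an insert, and image a few positions at different intervals. Release that tracks frame number rather than elapsed time points strongly to light.

If you need frequent frames, swap GFP for mCherry or a far-red HaloTag dye, since the dark-state flavin barely absorbs at 561 nm or above. Filter blue out of the transmitted light too.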